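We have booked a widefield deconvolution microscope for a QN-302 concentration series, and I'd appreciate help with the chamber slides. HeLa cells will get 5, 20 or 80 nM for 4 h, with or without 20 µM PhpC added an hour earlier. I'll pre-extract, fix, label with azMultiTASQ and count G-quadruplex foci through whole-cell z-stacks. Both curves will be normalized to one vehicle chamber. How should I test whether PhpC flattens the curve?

Give the PhpC curve its own zero: a chamber receiving 20 µM PhpC for the full 5 h without QN-302. In HeLa cells prepared your way, that treatment raises cytoplasmic foci around four- to fivefold. Dividing everything by vehicle would fold this increase into the apparent QN-302 response, whichever microscope you use.

1. Use eight chambers per replicate, covering 0, 5, 20 and 80 nM QN-302, each with and without PhpC.
2. Keep extraction, staining, deconvolution and thresholds identical. Segment nuclear and cytoplasmic volumes separately.
3. For each curve, plot the count minus that curve's zero, and also the count divided by that zero. Expect smaller fold rises with PhpC, but a larger denominator produces those by itself.
4. Stain duplicate slides for γH2AX, which reports DNA damage rather than folding. PhpC alone leaves these foci unchanged, so you can compare the two arms directly. At 20 nM QN-302, expect about half the fold rise with PhpC.

Build the figure from the two separately referenced curves, and put γH2AX beside them as your test of whether PhpC limits the damage.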